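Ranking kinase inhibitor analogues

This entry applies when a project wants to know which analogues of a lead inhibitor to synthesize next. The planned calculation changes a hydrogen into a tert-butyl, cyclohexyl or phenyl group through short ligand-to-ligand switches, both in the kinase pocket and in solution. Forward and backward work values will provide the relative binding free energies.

Growing bulky groups requires opening cavities. In fast hydration switches, negative-smoothness enveloping distribution sampling (EDS) does this with less dissipation than linear coupling. Binding calculations may or may not benefit.

1. Measure each end state's mean μ and standard deviation σ of U_B−U_A, which determine s = −10kT/(|μ_A−μ_B|+2σ_A+2σ_B) and E = (1−λ)μ_A+λμ_B.
2. Implement U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Add E(1) to A-to-B estimates, because B is shifted.
3. Run 50–100 switches per direction and protocol, sharing snapshots, soft cores and duration for fairness.
4. Bootstrap (⟨W_forward⟩+⟨W_backward⟩)/2 to compare dissipation. Adopt EDS if it is clearly lower and its forward and sign-reversed backward works overlap. Otherwise, run linear switches long enough to overlap.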